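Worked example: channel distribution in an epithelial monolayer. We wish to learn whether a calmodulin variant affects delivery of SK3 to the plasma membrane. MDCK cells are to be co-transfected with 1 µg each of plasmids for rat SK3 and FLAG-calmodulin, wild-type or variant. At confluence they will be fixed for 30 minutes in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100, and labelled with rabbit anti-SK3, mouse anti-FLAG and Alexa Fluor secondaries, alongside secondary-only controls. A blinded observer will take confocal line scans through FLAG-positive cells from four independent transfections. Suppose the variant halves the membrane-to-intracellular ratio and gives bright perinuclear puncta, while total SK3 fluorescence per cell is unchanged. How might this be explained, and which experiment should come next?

Calmodulin binds constitutively to the SK channel C-terminus and supports assembly and trafficking as well as gating, so a variant could plausibly strand SK3 inside the cell.

Your staining does assume that the antibody mainly sees the transfected channel. Any native MDCK SK3 would have to rival plasmid-driven expression to distort the ratio much, which is unlikely. It would also be present in both groups, and a constant background would not create perinuclear puncta. Untransfected neighbours give you a convenient check that secondary-only controls cannot.

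Line scans also work best when one optical section represents the whole surface, as in rounded, unpolarized cells. Confluent MDCK cells develop separate apical and lateral membranes, so a channel moving apically could leave your section. That could lower the ratio, but it would not by itself explain bright perinuclear accumulation. Provided you scan at comparable heights, I consider it a minor concern, and a few z-stacks would show it.

The likeliest explanation is that the variant impairs SK3 delivery, leaving channel in the endoplasmic reticulum or Golgi. Unchanged total fluorescence favours redistribution over reduced synthesis or increased degradation, although faster internalization or poor recycling could look similar. Next, I would co-stain for SK3 with calnexin, GM130, EEA1 or Rab11, and LAMP1 to identify the puncta. Overlap with the first two would support a forward-trafficking block, while endosomal or lysosomal overlap would point to later sorting. You can then confirm the surface loss by biotinylating filter-grown cells from each side.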